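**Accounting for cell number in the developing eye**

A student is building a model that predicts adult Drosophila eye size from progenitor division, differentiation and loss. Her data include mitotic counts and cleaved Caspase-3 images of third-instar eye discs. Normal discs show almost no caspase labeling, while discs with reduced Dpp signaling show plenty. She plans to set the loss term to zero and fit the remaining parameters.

Any overlooked death would distort those parameters. Caspase-3 may miss normal apoptosis even when induced apoptosis stains strongly, so the Dpp discs cannot justify zero loss.

First stain normal discs for cleaved Dcp-1 (1:200), locating the furrow with phalloidin. Calculate the positive fraction of pixels in the eye field anterior to it. This gives labeled area, which is not a death rate. A band of dying progenitors may emerge, but findings conflict for unexplained reasons and need checking locally. Even blank staining cannot exclude death, so also fit the model with nonzero loss.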